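Can a signal be in exactly the right place and still be the wrong thing? Plant geneticists recognise an intact gene by the length of a copied DNA fragment. But when both copies are disrupted, a related gene can supply an equally long fragment, and the plant seems to retain one.

Researchers measuring DNA damage tag breaks with dye and read the glow of the DNA on a gel. Dye impurities can settle alongside it, exaggerating the labelling. Each test merges substances that happen to move together.

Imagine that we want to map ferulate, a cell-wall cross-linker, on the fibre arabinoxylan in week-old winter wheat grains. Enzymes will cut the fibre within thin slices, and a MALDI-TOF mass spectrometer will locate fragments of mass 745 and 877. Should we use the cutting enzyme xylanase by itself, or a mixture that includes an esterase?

Mass now replaces gel position, and it too can be shared. Young wheat's fibre is loaded with acetyl groups, giving plentiful fragments at 743 and 875. Some contain heavy isotopes that add two units, enough to drown the faint ferulate signals. Our ferulate picture could mostly depict acetyl.

Take the mixture, making sure that its esterase is an acetylxylan esterase, which clips off acetyl groups, and that it leaves a ferulate standard intact. Add enough to make 743 and 875 disappear. What persists at 745 and 877 can then be mapped as ferulate-bearing fibre.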